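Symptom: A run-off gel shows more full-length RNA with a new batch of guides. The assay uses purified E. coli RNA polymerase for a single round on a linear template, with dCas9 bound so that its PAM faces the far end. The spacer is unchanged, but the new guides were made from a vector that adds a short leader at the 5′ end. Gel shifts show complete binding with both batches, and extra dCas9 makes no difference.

Likely cause: The leader is an unpaired tail. Polymerase approaching from the PAM-distal side closes the DNA bubble and strips the guide from its 5′ end, and loose RNA there probably helps separation begin. A gel shift reports initial binding and cannot reveal this weakness.

Remedy:

1. Remake the guide so that it starts at the spacer.
2. For a tighter block, replace the leader with a six- or seven-nucleotide inverted repeat complementary to the displaced DNA strand. This bridges the bubble and can cut read-through severalfold.
3. Run the plain, leader-bearing and bridging guides together with identical chase times and GreB levels, since GreB itself promotes passage.
4. Measure occupancy and spontaneous dCas9 loss for each guide, and discount run-off from unprotected templates. Exclude polymerases that never restarted.
5. Repeat with the target reversed. PAM-proximal read-through should stay near zero for all three.

Support for the tail effect is limited, and its dependence on length and structure is unknown. If the trimmed guide restores blocking, that implicates your leader.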